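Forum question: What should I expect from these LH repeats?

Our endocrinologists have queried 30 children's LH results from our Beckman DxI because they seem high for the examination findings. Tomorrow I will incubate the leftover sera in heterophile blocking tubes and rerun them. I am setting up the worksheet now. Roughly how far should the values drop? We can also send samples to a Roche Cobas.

Best answer: Prepare for rises. Most values will barely move, but a substantial minority may jump 2- to 40-fold, and large drops should be rare. The tubes themselves can inflate Beckman LH, possibly because their mouse antibodies interact with the assay's anti-mouse particles.

Run untreated and treated portions on both analyzers, and divide treated by untreated for each child. A DxI jump with a steady Cobas value suggests a tube artifact, so never release it as corrected LH. Evidence covers few settings, so test your tube product on several interference-free sera too.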